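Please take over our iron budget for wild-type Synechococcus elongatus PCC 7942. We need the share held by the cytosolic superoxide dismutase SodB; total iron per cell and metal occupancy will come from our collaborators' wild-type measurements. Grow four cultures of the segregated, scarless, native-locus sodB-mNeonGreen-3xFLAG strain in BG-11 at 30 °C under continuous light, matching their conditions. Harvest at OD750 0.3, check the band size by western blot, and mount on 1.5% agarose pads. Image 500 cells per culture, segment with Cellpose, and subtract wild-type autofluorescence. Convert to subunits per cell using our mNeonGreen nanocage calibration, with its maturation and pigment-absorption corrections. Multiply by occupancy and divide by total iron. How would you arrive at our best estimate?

This calculation combines a protein count from a tagged strain with iron measurements from wild type, so both the counting and the transfer between strains must hold. As a rough scale, an abundant enzyme might have 10,000 to 100,000 subunits per cell. Spread over about fifty diffraction-sized areas, that gives 200 to 2,000 fluorophores per area, against roughly 60 to 120 in a nanocage. A scientific camera can cover that range linearly. The corresponding concentration, tens of micromolar or somewhat more, is too low for appreciable self-quenching.

Pigment fluorescence, pigment absorption and immature fluorophores could each bias the count, but all are corrected for. Maturation also takes minutes to tens of minutes against a doubling time of many hours, so that correction should be small. Segregation removes the concern about untagged chromosome copies, and the blot should reveal substantial cleavage of the fusion.

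What remains untested is whether the tagged strain contains the wild-type amount of SodB. The tag adds about 30 kDa to a subunit of roughly 22 to 25 kDa, more than doubling its size, and alters the end of the transcript. A native promoter does not guarantee unchanged message stability, folding or turnover. If native SodB is lost mainly through growth, a fusion degraded with a half-life equal to one doubling time would settle at about half the normal level, yet could still give a clean band and healthy cells. The imaging would then count the fusion accurately while halving the inferred iron share.

The best estimate needs one addition: compare SodB abundance per cell in tagged and wild-type cultures by targeted mass spectrometry of shared SodB peptides. Multiply the imaging count by the wild-type-to-tagged ratio, then by iron occupancy per subunit, and divide by total iron atoms per cell. The tag may prove harmless, but an error of around twofold is plausible without this comparison. With it, the estimate deserves reasonable confidence.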